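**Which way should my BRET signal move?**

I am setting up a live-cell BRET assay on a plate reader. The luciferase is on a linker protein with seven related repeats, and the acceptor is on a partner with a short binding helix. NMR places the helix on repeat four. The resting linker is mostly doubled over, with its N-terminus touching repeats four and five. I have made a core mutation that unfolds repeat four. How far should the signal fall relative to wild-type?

**Best answer**

It may well rise. You are unfolding part of the surface that keeps the linker closed, and six related repeats are potential docking sites.

In cells, as on beads, binding below saturation scales roughly as Σ(fᵢ/Kdᵢ), where fᵢ is the accessible fraction of site i. Wild-type may have small values of f throughout. Your mutation eliminates one term but could increase the others by more, as could a clean deletion. There is too little evidence to quote a size. I would expect a fall if repeat four were the only site, and a fall or no change if the linker were already open.

Make your negative control on the partner by deleting the helix or substituting alanine for its most buried hydrophobic residues. That should work however many repeats bind.

To look for other sites, give AlphaFold Multimer the helix and one repeat at a time, stitching together any repeat interrupted by an insertion. Look for low interchain predicted aligned error and the same pose in the five top models. Trust this only if repeat four scores clearly better than a known non-binder.

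Then assay short fragments, which cannot close up like the whole protein. Include repeat four, your candidates and a predicted negative. A hit spanning several repeats only narrows the region, and a dimerisation domain can bridge to endogenous linker.

Compare full-length variants on at least three days, using acceptor-to-donor emission ratios at matched expression and a tag-only control. Avoid fold changes if wild-type is near background. BRET also depends on geometry, so confirm with pulldowns normalised to captured bait.

Retained or increased binding, plus binding by other isolated repeats, points to extra sites without contradicting your NMR. Verify that the helix mutant removes the increase. To argue that the linker opens, test an unrelated activating mutation both alone and combined with yours.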